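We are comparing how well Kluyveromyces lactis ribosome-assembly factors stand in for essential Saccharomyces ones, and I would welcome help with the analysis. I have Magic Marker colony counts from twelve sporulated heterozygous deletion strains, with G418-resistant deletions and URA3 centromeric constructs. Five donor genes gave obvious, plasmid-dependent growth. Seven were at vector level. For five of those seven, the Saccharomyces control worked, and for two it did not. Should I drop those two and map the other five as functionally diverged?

Keep all seven and dissect their tetrads before mapping anything. Magic Marker plates can miss rescue by a native gene, so your two control failures may be recoverable. The other five are also undecided, because detecting a strong control says little about a weak substitute. Something like a third of true rescues can go unseen.

1. For donor, native, and empty plasmids, separate twenty tetrads without selection. Leave slow colonies a week to emerge.
2. Test all survivors by replica plating. A rescued spore is G418-resistant, uracil-independent, and 5-FOA-sensitive. Include pinpoint colonies, and do not insist on four survivors.
3. Keep dissecting until around fifteen wild-type spores have the plasmid, implying that a similar number of deletion spores received it.
4. Treat recurring rescue as complementation, marked partial if consistently smaller than native rescue. Treat its absence as negative, provided the native gene rescues. Misbehaving tetrad controls leave the question open.

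Even firm negatives could reflect localization, codons, or expression instead of divergence. The miss rate is poorly pinned down and inconsistent across laboratories, so record both assays separately and measure their disagreement yourself.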